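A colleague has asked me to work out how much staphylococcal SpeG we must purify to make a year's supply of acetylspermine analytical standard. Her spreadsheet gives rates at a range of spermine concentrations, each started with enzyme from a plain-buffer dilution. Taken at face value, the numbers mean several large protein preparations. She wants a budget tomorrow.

I cannot budget from these rates. Spermine also binds SpeG allosterically, and starting without it could understate efficiency something like a thousand times, or saturated turnover by tens of times. I will repeat the curve with spermine in every enzyme dilution, pre-incubate at each concentration until rates plateau, and start with acetyl-CoA. Since priming may not account for that whole gap, I will run her order alongside under identical conditions. Then I can size the preparation from the rate at our production concentration, and specify the same mixing order for production.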